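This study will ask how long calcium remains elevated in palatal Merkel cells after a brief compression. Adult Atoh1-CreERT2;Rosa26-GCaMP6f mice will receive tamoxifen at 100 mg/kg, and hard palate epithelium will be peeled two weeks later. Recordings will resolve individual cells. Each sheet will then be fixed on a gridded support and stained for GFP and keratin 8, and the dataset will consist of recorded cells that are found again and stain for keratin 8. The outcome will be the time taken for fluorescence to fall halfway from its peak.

The recorded responses will be attributed to Merkel cells. Such an attribution fails when it rests on this cross's fluorescence alone, because most of the label in adult palate and gingiva lies outside Merkel cells, and those other cells can respond to compression. Here, every analyzed cell is individually resolved, relocated and shown to contain keratin 8. Its identity therefore holds however much other epithelium is labeled and whatever causes that labeling. The planned mice and an ordinary single-cell analysis are suitable.

1. A reference image will be saved for each field, with its grid coordinates and the probe position.

2. Movies will be corrected for lateral movement. Trials in which the cell leaves the focal plane will be discarded.

3. The stained sheet will be aligned to the reference image as planned. An analyst who has not seen the traces will list the unambiguously matched, keratin 8-positive cells.

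4. Each listed cell body, typically 9–12 µm across, will receive its own outline. After background subtraction, its trace will be expressed as (F − F₀)/F₀, with F₀ taken as the mean fluorescence before compression.

5. A response will be defined as a rise exceeding three standard deviations of the baseline. Cells whose signal never recovers will be excluded, and their number will be reported.

6. The half-decay time will be measured from the peak to the first point at which the signal has fallen to half its height above baseline, interpolating between frames.

7. Repeated trials will be averaged within each cell. The median across cells will be calculated for each mouse, and mice will serve as the independent replicates.

The report will give the numbers of cells recorded, matched and analyzed, along with the individual values and the summary for each animal. The study will proceed with the existing cross, and the resulting times will be presented as Merkel cell calcium decay times.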